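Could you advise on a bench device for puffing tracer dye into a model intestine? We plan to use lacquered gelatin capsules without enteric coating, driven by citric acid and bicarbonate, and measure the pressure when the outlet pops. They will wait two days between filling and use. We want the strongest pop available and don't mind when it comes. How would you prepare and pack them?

Use the citric acid monohydrate straight from its jar. Assemble and foil-seal at 15–19% relative humidity, then store at room temperature, skipping desiccant because it makes shells brittle.

Drying the acid is tempting, but in drug-free, UV-crosslinked capsules lacking enteric coating, it slows inflation and more than halves burst pressure. Drying only the air keeps their pressure for three days, though they pop later. Expect similar behavior with your dye device, and confirm it using a few dried-acid and undried-acid capsules made on the same day. Build your main batch with undried acid.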